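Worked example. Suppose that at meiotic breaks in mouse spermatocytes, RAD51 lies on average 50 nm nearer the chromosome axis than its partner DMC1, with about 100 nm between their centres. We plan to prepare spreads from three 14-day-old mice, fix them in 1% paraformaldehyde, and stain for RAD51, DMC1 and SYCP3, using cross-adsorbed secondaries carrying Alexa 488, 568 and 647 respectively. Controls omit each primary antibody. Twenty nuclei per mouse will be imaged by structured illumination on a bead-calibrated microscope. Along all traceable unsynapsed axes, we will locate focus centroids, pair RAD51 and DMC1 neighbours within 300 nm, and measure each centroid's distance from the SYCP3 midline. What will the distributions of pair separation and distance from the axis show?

Structured illumination resolves roughly 100 to 130 nm, so two foci 100 nm apart would be hard to separate in one colour. Here each protein has its own channel, and the centre of a bright focus can be located much more precisely, to roughly 10 to 20 nm. The foci can therefore overlap visibly while their centroids remain distinct.

Could misalignment between colours create the offset? Bead calibration should leave an error of only a few tens of nanometres at most, well below the 100 nm separation. Any remaining shift also has a locally fixed direction in the image, whereas axes run in all directions and foci lie on both sides of them. It would move some RAD51 foci towards their axis and others away. To produce a consistent 50 nm difference, it would have to follow the orientation of each chromosome, which an optical shift does not do. It will mainly broaden the distributions slightly.

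Pair separations will therefore peak near 100 nm, with a thinner tail towards the 300 nm limit that includes chance neighbours. The two distributions of distance from the SYCP3 midline will overlap, but RAD51's will be centred roughly 50 nm closer to the axis than DMC1's. Individual pairs will sometimes show the reverse order, yet with many foci in each of 60 nuclei, the average difference should be clear in all three mice.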